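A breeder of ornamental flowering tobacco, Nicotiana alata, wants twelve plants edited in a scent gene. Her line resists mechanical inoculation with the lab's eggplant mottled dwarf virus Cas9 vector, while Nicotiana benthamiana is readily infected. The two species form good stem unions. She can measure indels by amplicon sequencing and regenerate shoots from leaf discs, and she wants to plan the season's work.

**1. Which plant should go underneath, and when should she inoculate?**

She should start with the ornamental as rootstock, retaining its leaves and buds. She should heal an N. benthamiana scion on it for seven days, then rub infected sap onto two scion leaves under insect-proof containment. Phloem flow toward growing tips suggests the opposite arrangement, but common tobacco edits around three times better underneath, possibly because more tissue becomes infected.

**2. Can she assume that this holds for her species?**

No. The support is limited and comes from common tobacco. She should make both orientations, sequence young, symptomatic N. alata leaves, and choose the one with more indel reads as a share of total reads.

**3. If her best leaves show 60% editing, will twenty regenerants suffice?**

They probably will not. Uninfected cells appear to regenerate preferentially, so she should provisionally halve the figure to 30%. She then needs 12 ÷ 0.30 = 40 regenerants on average, plus a margin. Complete knockouts will be rarer, and genotyping her first shoots will test the estimate.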